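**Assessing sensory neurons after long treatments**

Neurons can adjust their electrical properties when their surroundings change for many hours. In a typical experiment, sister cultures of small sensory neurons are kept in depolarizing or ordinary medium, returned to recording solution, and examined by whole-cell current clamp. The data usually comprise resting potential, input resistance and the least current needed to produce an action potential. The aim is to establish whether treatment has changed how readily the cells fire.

Measure this minimum current, the rheobase, with both ramps and steps in each neuron. Step rheobase sometimes rises, but it can remain steady despite reduced sodium current, since a sharp onset leaves little time for inactivation. Ramps allow that time, which is the likely, though unproven, basis of their sensitivity.

Work within an hour of washout, from a holding potential of −60 mV. Increase ramp peaks by 10 pA until firing is reproducible, stopping at 1 nA. Duration must stay at 1 s because slope affects the response. Human neurons require 100 pA increments and a 10 nA limit. In either case, confirm that the limit accommodates most controls.

Determine step rheobase using the same duration and increments, then count action potentials at each whole multiple through fourfold. Weaker steps may miss a loss of repetitive firing.

Base the conclusion chiefly on ramp rheobase and the share of cells responding, comparing shares by Fisher's exact test. A neuron that spikes only to steps is a valid observation, censored at the limit. Excluding it removes one of the least excitable cells, so analysis of responders alone comes second.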